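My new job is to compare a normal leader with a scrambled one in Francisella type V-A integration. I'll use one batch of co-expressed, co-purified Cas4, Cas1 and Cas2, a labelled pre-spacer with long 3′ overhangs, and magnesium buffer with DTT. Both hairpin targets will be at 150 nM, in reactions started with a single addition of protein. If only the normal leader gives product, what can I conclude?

A bad protein batch couldn't explain that difference, because both tubes draw on the same one.

I do pause at having the trimming enzyme and the integrase arrive together, since one member of a pathway can hold up another. When these proteins are purified individually and then combined, Cas1 can silence Cas4, and long overhangs never become usable ends.

But that problem belongs to mixtures made from separate preparations. Mine were expressed and purified together, and in that form they integrate untrimmed pre-spacers. I'll keep the single addition, incubate the tubes side by side, and compare them on a denaturing gel. A reproducible band with only the normal target would mean that the scrambled region matters for detectable integration under these conditions.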